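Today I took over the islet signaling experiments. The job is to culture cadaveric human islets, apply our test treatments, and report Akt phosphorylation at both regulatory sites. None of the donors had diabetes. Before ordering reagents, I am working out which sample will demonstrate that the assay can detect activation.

Insulin or IGF-1 alone is the customary choice, but it can leave Thr308 and Ser473 unmoved. Cultured donor islets are often resistant, partly because mTOR/S6K1 keeps IRS proteins from relaying the signal. I'll order MSDC-0160 to quiet mTOR and pair it with IGF-1 (100 ng/mL) for 90 minutes at 37°C, without starvation. Of 10, 20 and 50 µM, I'll take the lowest that clearly boosts both sites over total Akt. This may not hold in every lab, so I'll verify it beside vehicle and single-agent lanes.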